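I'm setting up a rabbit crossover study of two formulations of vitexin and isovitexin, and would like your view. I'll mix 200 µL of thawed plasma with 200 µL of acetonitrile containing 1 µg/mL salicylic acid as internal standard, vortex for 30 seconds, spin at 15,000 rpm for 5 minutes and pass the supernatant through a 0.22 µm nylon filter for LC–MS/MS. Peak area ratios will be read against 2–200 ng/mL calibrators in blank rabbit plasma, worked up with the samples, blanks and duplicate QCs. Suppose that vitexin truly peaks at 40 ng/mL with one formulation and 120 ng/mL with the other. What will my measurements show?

Let's imagine we got the wrong answer despite passing QCs, and work backwards. Vitexin or salicylic acid could have stayed in the pellet or stuck to the nylon, which can bind phenolics. But 50% acetonitrile weakens that binding, and our plasma calibrators undergo the same steps, so proportional losses cancel. Saturable binding would show as a bent curve or failing low QCs. To escape notice, recovery would have to differ between dosed and spiked plasma, and there is little reason for that with a reversibly bound compound.

What else could the QCs miss? Study rabbits might carry dietary salicylate absent from our blank pool, enlarging the internal standard peak and lowering the results. We add the equivalent of 1,000 ng per mL of plasma, so an extra 100 ng/mL would cause about a 9% underestimate. Erasing the threefold difference would take about 2,000 ng/mL extra with just one formulation. That is implausible in a crossover on constant feed, and pre-dose plasma run without internal standard would reveal the background.

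We should therefore measure peaks near 40 and 120 ng/mL, within roughly 15% analytical error, provided sampling catches them. Both lie comfortably within the calibration range, and the threefold difference should be preserved.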